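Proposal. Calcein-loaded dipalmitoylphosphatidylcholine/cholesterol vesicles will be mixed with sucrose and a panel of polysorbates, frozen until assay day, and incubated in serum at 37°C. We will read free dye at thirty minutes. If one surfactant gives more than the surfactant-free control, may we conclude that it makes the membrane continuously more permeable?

Review. A single endpoint here spans both a freeze and an incubation. Cargo spilled during the first gets credited to the second, and some additives may ruin the suspension altogether. Your winner could thus be whichever polysorbate spills most dye on thawing, and you would overstate its lasting effect.

This needs checking for calcein, but it happens with ciprofloxacin liposomes. Polysorbate 20 and Brij 30 mainly add a burst, while the remainder releases at roughly half the unfrozen rate. Polysorbate 80, unlike them, inexplicably causes agglomeration despite sucrose. Your dye may not crystallize as that drug does, so don't assume the slowing.

Please test-freeze each surfactant, exclude samples that develop deposits or turbidity, and add unfrozen controls. Read percentage free dye at zero as well as thirty minutes, and rank by 100 × (R30 − R0)/(100 − R0), where R denotes those readings.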